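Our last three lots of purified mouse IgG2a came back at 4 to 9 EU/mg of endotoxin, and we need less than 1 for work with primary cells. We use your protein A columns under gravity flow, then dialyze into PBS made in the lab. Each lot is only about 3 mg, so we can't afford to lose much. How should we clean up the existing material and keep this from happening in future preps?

I'd clean up the existing lots with a small, high-capacity polylysine endotoxin removal spin column, trying part of one lot first.

1. Use minimal resin and the recommended salt concentration, incubate for an hour, then rinse with endotoxin-free buffer to recover trapped antibody. Expect to lose roughly 10 to 20%.
2. Retest with a spike recovery control. If it remains high, rebind to fresh protein A, wash with 0.1% Triton X-114 in cold PBS, then wash extensively without detergent before eluting.
3. Test your PBS, water, column blank and culture supernatant. Homemade PBS is my first suspect, followed by reused columns.
4. For future preps, use certified endotoxin-free buffers and plastics, and replace dialysis with prerinsed disposable desalting columns. Sanitize protein A with 0.1 M NaOH only if your resin is alkali tolerant.

Autoclaving and sterile filtration won't reliably remove endotoxin.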